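Error bars only cover the things that were allowed to vary. I have been reading about two examples.

Rabbits given the same vaccine in different batches can make antibodies of different potency, for unknown reasons. Assaying old and new samples together doesn't remove this, so a batch difference can pass for a vaccine difference.

Chemists classify molecular rings by their calculated magnetic shielding. For some excited molecules, a popular method passes its internal diagnostics yet gives a label that a fuller method rejects. That cause is unsettled too, so these cases share only a pattern.

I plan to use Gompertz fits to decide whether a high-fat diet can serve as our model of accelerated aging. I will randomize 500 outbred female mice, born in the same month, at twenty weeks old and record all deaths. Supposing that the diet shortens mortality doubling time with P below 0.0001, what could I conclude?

My birth cohort is the counterpart of the rabbit batch or the chosen calculation, and my P value says nothing about changing it. I might adopt an aging model whose steeper slope never returns.

For life-extending treatments, the slope and baseline split can shift sharply between cohorts, even when highly significant and when the hazard ratio repeats. I suspect that harmful diets are no different. I could therefore report survival and the Cox hazard ratio, with doubling time describing only these mice. Before saying "accelerated aging", I need an independent cohort with its own controls, fitted separately, showing a similar steepening.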